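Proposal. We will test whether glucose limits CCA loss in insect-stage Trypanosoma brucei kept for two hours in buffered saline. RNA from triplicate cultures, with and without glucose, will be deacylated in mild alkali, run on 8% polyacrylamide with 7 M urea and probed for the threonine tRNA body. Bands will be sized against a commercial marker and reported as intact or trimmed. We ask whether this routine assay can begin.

Review. Most readers will worry that attached threonine could create an extra band, but the alkaline treatment removes it.

My concern is that identity is being inferred from apparent size across a very small interval. Distance travelled reflects conformation too, and stable hairpins can withstand urea, so a slight shortening does not guarantee a faster molecule. Here the marker would lead the authors to exchange the two labels. If glucose preserved the tails, they would report that it accelerates their removal, and all three replicates would agree.

Under these conditions, threonine tRNA missing its three terminal nucleotides runs above the complete molecule. Altered folding is a plausible explanation, though not an established one. I would approve the work once the bands have been identified by their 3′ ends. The authors should treat some saline-only RNA with CCA-adding enzyme and run it beside an untreated portion. The trimmed band should drop to the mature position as it gains nucleotides. They should also confirm that it comes and goes with starvation and refeeding, in step with tailless sequencing reads. Only then should they score the upper band as trimmed and compare the glucose conditions.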